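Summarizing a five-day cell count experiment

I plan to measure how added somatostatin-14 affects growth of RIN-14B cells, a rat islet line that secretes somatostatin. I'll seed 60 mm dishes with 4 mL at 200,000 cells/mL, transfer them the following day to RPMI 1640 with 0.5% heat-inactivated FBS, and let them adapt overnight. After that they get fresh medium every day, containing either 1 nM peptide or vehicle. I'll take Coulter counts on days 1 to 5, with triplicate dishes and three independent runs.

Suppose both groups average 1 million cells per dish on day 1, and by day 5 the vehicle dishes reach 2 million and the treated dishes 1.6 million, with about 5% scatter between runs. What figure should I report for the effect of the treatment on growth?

The counts can be summarized in three ways. On day 5, treated dishes hold 1.6/2.0 as many cells as controls, or 20% fewer. Their net gain is 0.6 million against 1.0 million, or 40% less. Assuming exponential growth over the four-day interval, the rates are ln(2)/4 = 0.173 per day for vehicle and ln(1.6)/4 = 0.118 per day for treatment, a reduction of 32%. The rate is the most transferable measure, because the other two depend on how long the experiment runs.

One possible complication is that these cells release their own somatostatin, which could restrain the controls. A concentration of 1 nM in 4 mL is only 4 pmol, or about 6.5 ng, so a million secreting cells could plausibly contribute a relevant amount, although daily medium changes and peptide breakdown limit accumulation. However, both groups secrete, and the question concerns what added peptide does to these cells as they normally grow. Vehicle is the correct baseline for that question. Endogenous hormone might narrow the gap relative to a somatostatin-free culture, but it evidently has not saturated the response, since the stated difference is about four times the scatter between runs. It would need separate measurement only for a claim about the hormone's total effect or potency.

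The figure to report is a reduction of about 32% in net growth rate with 1 nM added somatostatin-14 over days 1 to 5, corresponding to a doubling time of about 5.9 days instead of 4.0. The directly observed result, 20% fewer cells on day 5, should accompany it. The final rates should come from fitting log counts across all five days within each run, with uncertainty taken from the three runs. The term net growth is appropriate because counts do not distinguish slower division from increased cell loss.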